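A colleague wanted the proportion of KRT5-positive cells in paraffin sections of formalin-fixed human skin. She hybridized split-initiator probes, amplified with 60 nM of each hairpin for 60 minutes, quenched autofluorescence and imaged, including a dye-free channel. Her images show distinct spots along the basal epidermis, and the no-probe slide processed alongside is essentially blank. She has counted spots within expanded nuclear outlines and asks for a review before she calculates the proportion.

Her staining is suitable, and she can proceed with the analysis. The concern with HCR counts in this material arises when hairpins at the standard 60 nM are left on overnight. Over those hours, surplus hairpins probably stick to the tissue or polymerize without an initiator, adding spots that can turn negative cells into positive calls. In that situation, it is worth trying 6 nM with the same long incubation.

Her amplification lasted one hour, which falls within the conventional 45 to 90 minutes for digital HCR at 60 nM. The blank no-probe slide agrees that nonspecific amplification is not contributing. The usual price of a short reaction is dim signal, but her spots are distinct. Diluting the hairpins in a one-hour reaction would only risk losing them.

She should exclude cells that glow in the dye-free channel, place the threshold at the upper tail of the count distribution, and confirm on the images that the selected cells look like keratinocytes. Dividing positive cells by all retained cells then gives the proportion she wants.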